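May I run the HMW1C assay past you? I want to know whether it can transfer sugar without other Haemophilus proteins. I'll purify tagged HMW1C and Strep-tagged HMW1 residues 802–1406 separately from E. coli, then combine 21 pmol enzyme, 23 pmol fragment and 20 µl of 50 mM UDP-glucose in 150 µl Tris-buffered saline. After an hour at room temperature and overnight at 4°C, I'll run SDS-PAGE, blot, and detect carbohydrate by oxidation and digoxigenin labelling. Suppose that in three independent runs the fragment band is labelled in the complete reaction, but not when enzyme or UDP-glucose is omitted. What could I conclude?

I first want to know what else could make that band light up. Oxidation-based labelling can give background on proteins, and the fragment might carry carbohydrate from its preparation. Either would show in the omission controls. Free UDP-glucose should separate from the protein on a denaturing gel, and any sticking would also appear without enzyme. A signal requiring both components therefore points to covalent sugar transfer.

Could something other than HMW1C be responsible? Both proteins come from E. coli, so no other Haemophilus protein is present. A contaminating E. coli transferase would have to copurify with HMW1C and efficiently modify this foreign substrate, which I find unlikely. I also notice that the enzyme and fragment are fairly close in size and nearly equimolar, so sugar on HMW1C itself could be confusing if the bands overlapped. Provided the labelled band is resolved and matches the Strep-tagged fragment, that concern falls away, and a lane without fragment would check it cheaply.

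I then wonder whether a tagged, truncated substrate is modified at the same sites as HMW1 in living bacteria. It might not be, and this stain cannot tell me. But even a different set of sites would demonstrate transfer without Haemophilus partners, so it does not affect the question being asked. Site mapping by mass spectrometry would matter only for a claim about native specificity.

I would conclude that purified HMW1C is sufficient to transfer sugar from UDP-glucose to HMW1 residues 802–1406 in vitro, without any other Haemophilus protein or an added lipid-linked donor. That is good evidence that HMW1C is itself the glycosyltransferase. The experiment leaves the attachment sites, linkage and catalytic rate undetermined.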